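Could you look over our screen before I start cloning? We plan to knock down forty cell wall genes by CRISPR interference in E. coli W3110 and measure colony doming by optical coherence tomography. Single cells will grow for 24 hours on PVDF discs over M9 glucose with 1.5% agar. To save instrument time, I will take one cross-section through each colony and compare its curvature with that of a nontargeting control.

Change the host before you introduce the guides. One cross-section represents a colony only if the colony is axially symmetric. Hard agar does not immobilize cells on top of a filter, and motile founders give skewed, inconsistent mounds. Your curvature would then depend on scan direction.

1. Delete *fliC*, which encodes flagellin, in the CRISPR interference host.
2. Put every guide, including the nontargeting control, into that strain.
3. Retain the adhesin and matrix genes. Reproducibility does not require losing *flu* or *fimA*, and their loss could affect doming.
4. Scan the original and ΔfliC hosts in several directions at 24 hours. Adopt single sections only once ΔfliC outlines are round and profiles match across angles and independent cultures.
5. Run the screen with isolated founders, equal agar volumes and closely matched ages.

The case for the deletion rests on images from a single setup, so estimate your remaining scatter from the pilot. Drying the discs is an untested substitute. Any phenotype that works through flagella will need a separate assay in the original host.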